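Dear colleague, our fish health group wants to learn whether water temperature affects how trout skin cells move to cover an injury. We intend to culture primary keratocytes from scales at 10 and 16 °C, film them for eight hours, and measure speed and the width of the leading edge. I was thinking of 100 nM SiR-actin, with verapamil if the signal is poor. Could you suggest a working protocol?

An actin image of a living cell shows a cell with a probe bound to the machinery that shapes and moves it. In HeLa cells, SiR-actin causes blebbing and bright aggregates within six hours at the very dose you propose. With verapamil these appear as early as one hour, and at 500 nM the probe also slows migration. SiR-XActin largely avoids these effects in HeLa cells. The comparison is untested in primary cells such as yours, so treat distortion as an open risk and start with the gentler probe.

1. Add SiR-XActin to your culture medium at 1 µM, the dose for long time-lapse imaging.
2. Omit verapamil.
3. Incubate for about two hours under the normal conditions for each culture.
4. Image with excitation near 652 nm, without washing. If you replace the medium, keep the probe in it at the same concentration.
5. In your first run, include wells given only the equivalent amount of solvent at both temperatures. Record labelled and solvent-only wells by transmitted light for all eight hours, and compare their shapes and speeds.
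6. Look through the fluorescence images for bright aggregates, including the last frames.

The transmitted-light comparison lets you see cells that have never met the probe. Comparing two stained groups cannot do that job, because both could be distorted. It costs only a few extra wells, so it can run alongside your first temperature comparison.

If the labelled cells bleb, slow down or form aggregates, the first thing to try is 500 nM with less illumination, judged against the same controls. The result I would expect is that labelled and solvent-only cells look and move alike, with no aggregates. Once you see that, keep the run and collect your remaining replicates at both temperatures with 1 µM SiR-XActin and no verapamil.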